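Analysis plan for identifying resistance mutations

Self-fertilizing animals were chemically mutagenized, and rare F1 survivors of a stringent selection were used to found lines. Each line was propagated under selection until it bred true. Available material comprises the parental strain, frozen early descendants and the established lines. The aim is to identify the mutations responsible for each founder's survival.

We will sequence the earliest unbackcrossed stocks against the parent, retaining heterozygous calls across a broad range of allele fractions, including in essential genes. This applies even where one gene rescues the established line. A founder may carry two interacting recessive mutations, of which one becomes fixed and sufficient while its lethal or sterile partner is purged. Absence from later stocks will therefore not disqualify a variant. Unless one recreated heterozygous allele reproduces the founder's phenotype, we will compare double heterozygotes with both singles under the original selection.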